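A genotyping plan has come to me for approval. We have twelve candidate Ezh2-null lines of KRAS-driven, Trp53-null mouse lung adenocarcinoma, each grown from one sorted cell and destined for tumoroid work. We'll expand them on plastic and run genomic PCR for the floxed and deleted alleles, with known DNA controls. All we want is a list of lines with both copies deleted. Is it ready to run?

Stromal cells could contribute an undeleted band, but single-cell cloning has excluded them.

I do notice that we're testing in one culture format and using the answer in another. That goes wrong when the property measured depends on growth conditions. Expression after Ezh2 loss is such a property: Hox genes rise in monolayers yet stay silent in tumoroids, probably because their promoters retain H3K27me3, while lineage genes such as Foxp2 respond.

Our lines may well behave that way. But we're asking only whether a stretch of DNA is missing, and an exon deleted on plastic is still deleted in matrix. No difference in transcription can change the list.

I'll approve it as written. We'll extract DNA from the monolayers, run both reactions, and keep the lines that show the deleted allele and no floxed one.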